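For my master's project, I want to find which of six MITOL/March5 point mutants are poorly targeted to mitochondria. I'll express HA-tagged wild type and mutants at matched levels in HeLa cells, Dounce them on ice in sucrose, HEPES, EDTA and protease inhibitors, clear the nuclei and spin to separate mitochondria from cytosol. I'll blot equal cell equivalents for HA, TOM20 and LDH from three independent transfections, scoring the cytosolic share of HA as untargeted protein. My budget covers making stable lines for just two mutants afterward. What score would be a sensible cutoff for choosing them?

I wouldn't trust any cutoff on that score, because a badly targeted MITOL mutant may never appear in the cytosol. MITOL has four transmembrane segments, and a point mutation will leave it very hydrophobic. Some could therefore pellet in the wrong membrane. The reverse error deserves a question too: could correctly targeted protein end up in your supernatant? The sequence gives no reason to expect it, and the answer comes only from experimental data, which are still sparse. Untargeted MITOL can indeed be soluble, but tagged wild type also tends to appear there in substantial amounts despite looking mitochondrial in intact cells. It seems to be released after lysis, possibly by the ATPase p97, although that explanation is unproven. TOM20 can stay in the pellet throughout, and mutants may differ in how readily they detach, so neither clean markers nor normalizing to wild type rescues the score.

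Rank your mutants by confocal imaging of HA and TOM20 in fixed cells with matched, low expression. Compare the wild-type images with one wild-type fractionation, where a strong soluble band alongside mitochondrial staining would expose the artifact. Take forward the two mutants with the largest loss of mitochondrial signal that repeats across all three transfections.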